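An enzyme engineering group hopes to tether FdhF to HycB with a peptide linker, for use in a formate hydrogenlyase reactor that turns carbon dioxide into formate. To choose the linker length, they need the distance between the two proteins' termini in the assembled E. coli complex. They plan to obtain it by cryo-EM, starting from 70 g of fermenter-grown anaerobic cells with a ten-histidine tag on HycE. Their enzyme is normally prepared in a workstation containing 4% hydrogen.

The usual approach is to image the most active preparation, made in the workstation, but that material has lost almost all the FdhF whose position the linker must match.

**Question 1. Which conditions will supply the missing geometry?**

The group should handle the sample in air from the moment the cells are opened until it is vitrified. FdhF then survives on a proportion of complexes. Conditions that suit the metal centres do not necessarily hold the assembly together, and gentler lysis is no substitute for changing the atmosphere.

**Question 2. How do they get from cells to a linker length?**

They disrupt 10–20 g in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. Centrifugation at 4,000g for 15 minutes removes debris, and 100,000g for one hour brings down membranes. An hour's extraction in 0.5% LMNG follows, after which buffers contain 0.005%. They load and wash nickel resin at 50 mM imidazole, expecting release at around 70–300 mM. On an imidazole-free gel filtration column, they collect the faster of two principal species, because the slower lacks HycC and HycD.

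Fractions qualify when the 80 kDa band accompanies the Hyc subunits and proves to be FdhF by mass spectrometry. High activity or a symmetrical trace is insufficient. Having checked the yield before spending more cells, they freeze grids and reconstruct the particles with FdhF seated against HycB and HycF. The linker must span the path between the termini around the protein surface, with some slack.

**Question 3. What can this sample not establish?**

It cannot predict reactor performance. Air cuts hydrogen uptake by a factor of about 20, seems to injure the [NiFe] site and proximal cluster, and detaches some membrane arms. The geometry belongs to oxygen-exposed protein, and the finished fusion should be purified anaerobically for activity tests. The atmosphere effect is known from just one laboratory, so comparing FdhF-to-HycE ratios from a divided cell batch is a sensible early check.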